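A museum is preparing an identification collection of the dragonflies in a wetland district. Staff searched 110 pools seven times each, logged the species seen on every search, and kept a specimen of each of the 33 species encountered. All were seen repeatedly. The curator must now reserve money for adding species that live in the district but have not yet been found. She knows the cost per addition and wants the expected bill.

Begin by calculating the chance that a species was missed, since it determines how the budget could go wrong. With detection probability p, an occupied pool yields a record with probability 1 − (1 − p)^7. Multiplying by occupancy ψ and requiring failure at every independent pool gives

q = [1 − ψ(1 − (1 − p)^7)]^110.

Average q over a pilot fit's community distributions.

A data-augmented occupancy model writes presence as z ~ Bernoulli(wψ) and richness as N = Σw. The expected bill is therefore the unit cost times the posterior mean of N − 33.

Because z = 1 forces w = 1, an inclusion indicator can switch only when its species occupies no sampled pool. This plausibly explains, though it remains untested, why JAGS with a Beta(0.001, 1) inclusion prior mixes worst when q is nearly zero. R-hat for N may exceed 1.5 or be infinite, even in long runs.

Blindly averaging draws could thus price the starting values. Vary the initial indicators, compare each chain's trace and bill, diagnose hyperparameters separately, and report sticking. When average q exceeds about 0.15–0.20, chains generally move better, but the bill becomes uncertain and often excessive.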